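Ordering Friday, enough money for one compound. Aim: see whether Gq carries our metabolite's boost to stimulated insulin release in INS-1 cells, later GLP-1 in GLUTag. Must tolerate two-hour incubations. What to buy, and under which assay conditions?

Buy YM-254890. It is a potent, cell-permeable inhibitor of Gq, G11 and G14, suits both cell lines and is fine for two-hour incubations. FR900359 is an equally good choice if it is cheaper, though it barely washes out. Avoid U73122, whose off-target calcium effects confound secretion assays.

Make a 1 mM stock in DMSO and freeze single-use aliquots at -20 °C. Start at 1 µM, adding 100 nM if wells allow, with 0.1% DMSO throughout.

Rest INS-1 cells for one to two hours in Krebs-Ringer HEPES buffer with 2.8 mM glucose and 0.1% fatty-acid-free BSA, including inhibitor for the last 30 minutes. Then stimulate for an hour at 2.8 and 16.7 mM glucose, each with and without metabolite and inhibitor. If the metabolite is lipophilic, reduce the BSA, which can bind it.

Include 100 µM carbachol at high glucose as your positive control. If its boost disappears while the metabolite's survives, Gq is unlikely to be responsible. Calculate each boost against its matching inhibitor or vehicle control, since blockade may shift glucose-stimulated release itself.

For GLUTag, keep the same pretreatment, stimulate for two hours with 10 mM glucose with or without metabolite, and measure total GLP-1. Avoid forskolin/IBMX in these cells, since even 100 nM YM-254890 suppresses the release it evokes and can make a boost look Gq-dependent. Check that the inhibitor spares the response to glucose alone. If it does not, borrow some phorbol ester (PMA) and stimulate with 300 nM in 1 mM glucose, which acts downstream of Gq and is spared.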